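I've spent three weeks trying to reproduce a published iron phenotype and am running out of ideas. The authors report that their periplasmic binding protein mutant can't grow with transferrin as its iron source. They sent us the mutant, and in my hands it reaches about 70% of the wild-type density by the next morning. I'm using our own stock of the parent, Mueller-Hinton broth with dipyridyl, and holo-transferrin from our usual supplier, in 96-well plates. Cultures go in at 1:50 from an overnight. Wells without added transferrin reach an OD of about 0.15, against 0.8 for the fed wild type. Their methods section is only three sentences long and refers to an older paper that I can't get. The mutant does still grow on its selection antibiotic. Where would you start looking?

I'd start with the transferrin and chelator. My best bet is that your mutant is getting iron that has come off the protein, by a route that bypasses the binding protein. Commercial holo-transferrin can carry loosely bound iron, and dipyridyl mainly binds ferrous iron, so it is a poor trap for it. Your unfed wells can't reveal this. Desalt the transferrin into buffer containing about 10 mM bicarbonate and mix it with apo-transferrin to give roughly 30% saturation. Check the final culture pH too, as acidification loosens the iron. Even clean transferrin may release some, so if growth persists, titrate the chelator upwards, trying EDDHA, or Desferal if your species can't use it. Ideally, find the range where a transferrin receptor mutant fails and the wild type grows well. Test your mutant at both ends, since high levels can make an accessory gene look essential.

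Next, an overnight endpoint may be hiding a real defect, because the wild type plateaus while the mutant catches up, helped by a heavy, iron-rich inoculum. Starve both strains in chelated broth for three to four hours, wash, start at an OD of about 0.005 to 0.01 and read every 30 minutes.

The third possibility is the strain, since antibiotic resistance only shows that the marker is present. Restreak the original stock and check several colonies by PCR, both across the insertion and for the intact gene, to catch a mixed culture or a retained copy. Also regrow cells from a well that grew. If they now take off much sooner, suspect a suppressor or contaminant.

You can separate these in one plate alongside the PCR. Run both strains, starved and unstarved, at three chelator levels, with your current transferrin, the cleaned preparation and no addition, plus an unchelated control. If cleaning or extra chelator removes mutant growth while the wild type still grows, loose iron was probably responsible. If starvation or early readings reveal the gap, it was the inoculum or timing.

If neither does, ask the authors for their own parent and bench protocol, especially the chelator and its concentration, transferrin species and saturation, and request the older paper by interlibrary loan. A partial defect that survives their exact conditions may reflect a second uptake route.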